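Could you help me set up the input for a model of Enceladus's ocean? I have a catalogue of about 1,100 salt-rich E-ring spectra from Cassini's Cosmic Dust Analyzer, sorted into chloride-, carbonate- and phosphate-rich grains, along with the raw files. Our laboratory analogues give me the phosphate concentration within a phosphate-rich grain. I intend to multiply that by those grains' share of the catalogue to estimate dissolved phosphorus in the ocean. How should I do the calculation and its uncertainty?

Your estimate scales directly with that share, and it should probably come from impact-triggered spectra alone.

The analyzer starts recording either on the impact charge or when an abundant ion reaches the multiplier. In salty grains that ion is usually Na⁺, which is then absent from the record, although it helps define the salt-rich class. Chloride and carbonate grains still qualify through their cluster peaks. Phosphate grains lack those clusters and may never have entered your catalogue. Keeping only strong spectra cannot repair this.

1. Label every spectrum by trigger mode, using the metadata or the presence of the early lines, including Na⁺ at 23 u. Tabulate subtype against mode.

2. Find f, the impact-triggered share of the catalogue. If all k phosphate spectra are impact-triggered, the probability of that by chance is f^k. If only most are, use the binomial tail.

3. If the association is strong, count only impact-triggered spectra, with k phosphate-rich among N salt-rich. Use p = k/N with standard error √[p(1−p)/N], or an exact binomial interval if k is small.

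4. Multiply p by your per-grain concentration and propagate both uncertainties. Recount any carbonate or chloride inputs within the same subset.

5. Run the model again with the whole-catalogue share as a conservative low case, and say which conclusions survive.

With roughly a third of salty spectra triggered on impact, expect your original calculation to give nearly three times too little phosphorus. Measure the factor in your own catalogue.

This explanation rests on few events and has not been tested directly. The restriction also overcorrects if phosphate grains trigger on impact more readily than other grains. As a check, crop your impact-triggered spectra just after Na⁺ and see which subtypes still classify as salt-rich. Then search ion-triggered spectra outside the class for the phosphate peaks at 125, 165 and 187 u.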